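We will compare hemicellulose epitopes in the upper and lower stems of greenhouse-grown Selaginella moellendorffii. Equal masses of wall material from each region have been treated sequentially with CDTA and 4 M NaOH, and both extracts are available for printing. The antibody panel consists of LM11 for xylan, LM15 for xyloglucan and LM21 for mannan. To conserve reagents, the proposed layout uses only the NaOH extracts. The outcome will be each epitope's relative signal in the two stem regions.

The layout will be used as proposed. Dividing antibodies conventionally between extracts causes trouble in spikemoss when pectin is a target, because its epitopes emerge mainly in NaOH, where even JIM5 can still detect homogalacturonan. This panel contains only xylan, xyloglucan and mannan antibodies, whose spikemoss signals lie almost entirely in the alkali extract, so no CDTA arrays are needed. We will print NaOH dilution series, subtract background and compare unsaturated spots representing matched wall mass between regions of each plant. Differences will be reported as semi-quantitative.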